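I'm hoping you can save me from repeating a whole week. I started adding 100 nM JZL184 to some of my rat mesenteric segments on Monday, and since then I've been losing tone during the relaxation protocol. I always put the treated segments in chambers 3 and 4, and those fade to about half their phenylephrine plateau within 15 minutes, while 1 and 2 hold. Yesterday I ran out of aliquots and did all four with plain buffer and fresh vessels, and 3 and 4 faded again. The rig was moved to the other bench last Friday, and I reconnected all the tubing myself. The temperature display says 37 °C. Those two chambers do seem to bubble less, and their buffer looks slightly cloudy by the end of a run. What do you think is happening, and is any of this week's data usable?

Chambers 3 and 4 are almost certainly short of gas, probably from a line kinked or poorly reconnected in the move. With too little CO₂, bicarbonate buffer turns alkaline and calcium salts precipitate, which fits both the cloudiness and the fading. Yesterday's run shows that it happens without JZL184.

To confirm, measure pH directly in all four chambers after 20 minutes of gassing. I would expect about 7.4 in 1 and 2, and higher in 3 and 4. Check that their lines reach the 95% O₂/5% CO₂ supply, look for leaks, kinks and blocked inlets, and match the bubbling. Remove deposits with dilute acetic acid, rinse thoroughly and use fresh buffer. If pH matches, measure each bath's temperature, since the display doesn't report every chamber. If both are fine, swap gas lines with 1 and 2 and see whether the fault follows.

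Unfortunately, the treated data need repeating, because fading looks like relaxation and treatment is confounded with chamber. Exclude everything from 3 and 4 since the move. Results from 1 and 2 remain usable as control data if they passed your usual checks, but the new treated segments need their own same-animal controls.

Before restarting, confirm that all four hold a phenylephrine plateau for a full protocol, then rotate treatments between chambers. Meanwhile, you can run pairs in 1 and 2.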